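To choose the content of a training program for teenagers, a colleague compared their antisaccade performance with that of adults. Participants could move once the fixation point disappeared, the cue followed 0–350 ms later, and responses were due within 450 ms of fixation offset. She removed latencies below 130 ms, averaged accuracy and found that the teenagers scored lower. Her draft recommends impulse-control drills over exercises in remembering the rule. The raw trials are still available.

The recommendation does not yet follow. A lower average could reflect stronger capture by the cue, more rule lapses or simply earlier responding. Her filter also removed the best evidence, since capture under urgency peaks about 100 ms after the cue. The familiar 160–250 ms errors come from non-urgent tasks.

Fortunately, her go signal preceded the cue. She should restore the fast trials, subtract cue onset from saccade onset, and plot each participant's accuracy against that interval in sliding 30 ms bins. After fitting curves that allow a dip, she should compare the deficit below chance and the time of recovery to 75%, with bootstrap intervals. Lapses should come only from where each group levels off. If the teenagers are still improving at the longest intervals, she needs sessions with a longer deadline.

Later recovery with equal plateaus would implicate resistance to capture, whereas a lower plateau alone would implicate lapses. Neither proves that training will help. Because this pattern varies among labs, she should first check her own curves for a chance baseline and a dip.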